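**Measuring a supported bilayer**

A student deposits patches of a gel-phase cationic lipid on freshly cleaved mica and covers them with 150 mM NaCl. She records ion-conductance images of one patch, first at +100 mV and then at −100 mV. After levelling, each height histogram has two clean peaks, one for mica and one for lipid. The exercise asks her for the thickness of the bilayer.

Neither peak separation, nor their average, reliably gives thickness. Each equals thickness plus the pipette's standoff over lipid minus its standoff over mica. Standoff is greatest near zero charge and shrinks for either sign, so strongly charged surfaces still look too low after averaging. Subtracting the two heights instead measures charge contrast, almost linearly.

For thickness, she should measure the step from one bilayer to a second stacked on it, where equal charges give equal standoffs. Without stacks, she needs modelled standoffs or atomic force microscopy at about 100 pN.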